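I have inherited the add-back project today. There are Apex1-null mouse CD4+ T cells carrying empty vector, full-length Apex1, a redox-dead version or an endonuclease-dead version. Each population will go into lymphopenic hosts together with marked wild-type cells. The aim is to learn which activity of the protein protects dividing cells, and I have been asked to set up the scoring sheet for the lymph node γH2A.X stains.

What would rescue look like? My instinct is to score a drop in staining as success, but healthy cycling T cells are bright. The nulls should be the dim ones, despite carrying more abasic sites and dying more often. Those sites are not breaks until something cuts them, and cells that barely divide generate little replication signaling. A working construct should therefore push γH2A.X up.

My first column will be test-cell intensity divided by wild-type intensity in the same host. I expect empty vector and endonuclease-dead to sit below one, with full-length and redox-dead moving toward one.

That column only describes signaling, so the verdict needs others. Around day five I will sort by donor and division number, measure abasic sites with an aldehyde-reactive probe, and record dye dilution and cleaved caspase-3. I will call a construct a rescue only if it clears lesions and restores proliferation.

Labs do not all agree on the γH2A.X direction, and its recovery with add-back is my inference. I will check empty vector against wild type before fixing the scoring rules.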